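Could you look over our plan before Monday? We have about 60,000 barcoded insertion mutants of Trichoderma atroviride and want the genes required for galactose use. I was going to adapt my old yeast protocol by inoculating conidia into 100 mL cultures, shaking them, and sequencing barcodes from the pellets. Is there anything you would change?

Yes, spread the pool on agar and sequence the newly formed conidia. Shaken mycelium can give nearly unrelated replicate scores, with correlations around 0.1, whereas plates give around 0.6.

Save some inoculum as a reference, then plate on minimal agar with 1% galactose or 1% glucose. Harvest spores after about 84 hours at 28 °C. Keep genes depleted on galactose relative to both the reference and glucose, which excludes general sporulation defects. These expectations rest on limited evidence, so check replicate agreement and known galactose mutants in a pilot.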